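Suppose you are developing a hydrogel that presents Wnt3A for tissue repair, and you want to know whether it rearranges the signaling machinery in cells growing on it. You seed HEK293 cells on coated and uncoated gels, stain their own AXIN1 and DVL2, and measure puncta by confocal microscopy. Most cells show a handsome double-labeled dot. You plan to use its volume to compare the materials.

HEK293 cells come with an adenoviral protein, E1B-55k, that clumps their own AXIN1, DVL2, APC and tankyrase, usually into one perinuclear mass of 1–4 µm. You overexpressed nothing, yet your dot may be artificial. Not every lab sees these masses clearly, and you cannot judge by position, so stain your cells for E1B-55k. Fill in the shell it outlines, and count whatever overlaps that volume separately. Before crediting your gel with an effect, see whether the effect survives E1B-55k knockdown and appears in cells without that protein.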